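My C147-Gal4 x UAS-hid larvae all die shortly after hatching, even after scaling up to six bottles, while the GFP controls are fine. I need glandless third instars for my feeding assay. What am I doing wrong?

Your technique is probably fine, and the likeliest problem is that C147 isn't confined to the salivary glands, so hid is killing cells the larvae need. More bottles won't help, because every larva of that genotype has the same problem. Gland loss alone is unlikely to explain it, since glandless larvae can pupariate on soft food. A sick or leaky UAS-hid stock is a less likely cause.

I'd switch to GawB-derived hsp70-Gal4 without heat shock, as it's active in the glands in all three instars. Check the construct, and confirm with UAS-nuclear-GFP that only the glands light up. Then cross it to UAS-hid with the same reporter. Rear at 25°C and stay below 30°C even during the assay, because heat can induce Gal4 everywhere. Feed fresh, moist yeast paste, roughly equal parts dry yeast and water, since the glands probably lubricate food. Run a pilot to check survival and when the glands disappear. If they persist, hid and reaper together usually kill more effectively.

Cross UAS-hid to w1118 to check the stock, and replace it if those larvae die too. Meanwhile, dissect some young GFP controls and examine the brain and gut under a compound or confocal microscope, since bright glands easily hide weak expression elsewhere.

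If you must keep C147, tub-Gal80ts might help, though the larvae may still die. Collect eggs for four to six hours, rear at 18°C, and shift batches to 29°C in early second instar, late second instar and early third instar. Dissect about ten from each at 24 and 48 hours, and pick the schedule that removes the glands while the larvae are still feeding.

Another fallback is fkh-Gal4 with Gal80ts, checking its pattern first because it also has expression elsewhere. Where the unwanted expression is neuronal, elav-Gal80 is a good alternative that needs no temperature shift. Sgs3-Gal4 is more specific, but starts in mid third instar, so the glands may not be gone before feeding stops.

Be careful with the assay itself, as damage to the nervous system or gut could reduce feeding regardless of the glands. Run driver-only and hid-only controls on the same food and through the same temperatures, match them by stage rather than age, and check that crawling is normal. Dissecting the larvae you assay, where the method allows, will confirm that they really were glandless.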